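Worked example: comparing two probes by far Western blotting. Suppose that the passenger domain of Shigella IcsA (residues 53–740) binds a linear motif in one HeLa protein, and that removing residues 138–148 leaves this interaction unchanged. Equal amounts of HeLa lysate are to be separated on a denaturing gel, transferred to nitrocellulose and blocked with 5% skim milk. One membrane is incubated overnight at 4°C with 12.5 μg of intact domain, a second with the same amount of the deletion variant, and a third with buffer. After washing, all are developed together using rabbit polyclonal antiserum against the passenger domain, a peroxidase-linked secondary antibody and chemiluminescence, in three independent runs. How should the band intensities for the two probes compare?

Band intensity reflects both how much probe remains bound and how well it is detected. Detergent, heating and transfer unfold the HeLa protein, but a linear motif should survive, and both probes meet the same treated target. Milk could mask some sites or bind some probe, yet there is no evident reason for it to distinguish between probes with the same binding activity. The cold incubation and washes should likewise affect both equally.

The antiserum deserves more thought, since the deletion could remove an epitope and make equal binding look weaker. Eleven of 688 residues is only 1.6% of the domain, however, and a polyclonal serum normally recognises many sites along a protein this large. Halving the signal would require that short stretch to dominate the response, or its removal to disrupt epitopes widely. Neither is likely, particularly with binding preserved, and a dot blot of both probes would check it. The same small size difference means that 12.5 µg supplies roughly 170 pmol of either probe, within about 2%.

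The rabbit serum or secondary antibody might also recognise HeLa proteins directly. Such bands would appear on the buffer membrane as well and could be set aside.

The two probes should therefore give a band at the same molecular weight with approximately equal intensity, within ordinary transfer and blotting variation, at an unsaturated exposure. That band should be absent from the buffer-only membrane.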